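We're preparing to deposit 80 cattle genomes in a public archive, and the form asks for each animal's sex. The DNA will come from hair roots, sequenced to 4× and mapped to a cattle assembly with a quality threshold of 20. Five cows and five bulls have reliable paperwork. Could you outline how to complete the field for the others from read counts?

Let the ten animals with paperwork show you what each sex looks like. I'd be wary of going straight to the human limits, over 0.80 for female and under 0.60 for male, on the X-to-autosome coverage ratio. Modern ewes mapped to Oar_v4.0 with BWA-MEM at your quality threshold average only about 0.75, and rams a bit over 0.4. For cattle on their own assembly, a similar dip is just a suspicion of mine.

Deduplicate and filter, then scale each chromosome's read count by its length. Divide X by the mean of the 29 autosomes. For a 95% interval, take the standard deviation of X divided by each autosome, divide by √29, and go 1.96 times that either side.

Plot everyone, checking that the cows join one group and the bulls another about half as high. Near 1.0 and 0.5, stay with the human limits. Well below, my first try would be two limits within the empty stretch, calling only animals whose intervals clear them. Submit once all ten match their paperwork, entering "undetermined" for borderline animals.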